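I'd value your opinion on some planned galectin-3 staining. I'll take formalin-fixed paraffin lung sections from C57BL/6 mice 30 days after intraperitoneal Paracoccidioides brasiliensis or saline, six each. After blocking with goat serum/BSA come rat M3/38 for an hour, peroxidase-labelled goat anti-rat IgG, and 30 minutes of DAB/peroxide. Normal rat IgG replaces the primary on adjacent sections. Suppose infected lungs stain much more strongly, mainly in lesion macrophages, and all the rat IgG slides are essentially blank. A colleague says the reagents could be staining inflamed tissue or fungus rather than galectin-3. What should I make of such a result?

The obvious reading is that infected lungs contain more galectin-3, concentrated in lesion macrophages. That fits the biology well. M3/38 is a standard monoclonal against galectin-3, also called Mac-2, and activated macrophages make the protein abundantly.

Your colleague's alternatives are reasonable for this tissue. Granulocytes and red cells can retain peroxidase activity, which has plenty of time to show in 30 minutes of DAB. An anti-rat secondary can cross-react with the mouse immunoglobulin that accumulates in lesions. Antibodies can also stick to necrotic material or yeast walls, and fungal pigment might pass for reaction product.

However, none of these requires M3/38. Your adjacent sections contain the same lesions and fungi, and receive the same secondary and DAB development. Any of these effects strong enough to produce the staining would also have turned the rat IgG slides brown, assuming you use a comparable IgG concentration. They are essentially blank.

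What that control cannot exclude is M3/38 recognising some other molecule through its own binding site, such as a fungal antigen. But that would be expected to outline the yeasts or follow fungal material. Staining mainly in macrophages, the cells already known to be rich in the antibody's target, gives little reason to invoke an unknown cross-reaction.

So the obvious reading holds. Score the sections blind, with the mouse as the unit of comparison, and show the adjacent controls alongside. The increase may reflect both more macrophages and more protein per cell, and you can report it as increased pulmonary galectin-3 at 30 days of infection, located mainly in lesion macrophages.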